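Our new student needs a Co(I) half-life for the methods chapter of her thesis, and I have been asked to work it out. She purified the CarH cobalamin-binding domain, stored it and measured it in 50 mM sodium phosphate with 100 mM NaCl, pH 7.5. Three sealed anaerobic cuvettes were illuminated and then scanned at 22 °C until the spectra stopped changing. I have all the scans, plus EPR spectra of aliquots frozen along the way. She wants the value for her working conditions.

My first question is what the protein was sitting in. CarH-bound Co(I) turns into Co(II) faster in Tris than in phosphate, even without air, and the traces can look perfectly tidy while it happens. A sample measured in Tris, or merely diluted from a Tris stock, would need exchanging and remeasuring before I said how long the protein can hold that state.

Hers has been in phosphate from purification onward. There is no Tris to carry over, and she only wants a number for these conditions. I can analyse the data as they stand.

1. I will set time zero at the end of illumination, correct any baseline drift, and extract the absorbances at 388 nm for Co(I) and 475 nm for Co(II).

2. For each cuvette, I will fit A(t) = A∞ + ΔA·exp(−kt), leaving the endpoint free. If the residuals show systematic curvature, I will describe the time course instead of forcing one rate constant on it.

3. The fall at 388 nm and the rise at 475 nm should give the same k within error, as expected when one species turns directly into the other.

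4. I will check the product against the frozen aliquots. Co(I) is EPR silent, so the Co(II) signal should grow as the optical band fades. A superoxo signal, or new Co(III) absorbance at 352–359 nm, would suggest that air got in. Persistent Co(II) argues against a substantial leak, though it cannot rule out traces of oxygen.

5. I will calculate ln(2)/k for each cuvette and give her the mean and standard deviation of the three.

Her chapter can quote that half-life for anaerobic 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, at 22 °C. It is a lower bound on what the protein might sustain elsewhere, and it answers her question with no further experiments.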